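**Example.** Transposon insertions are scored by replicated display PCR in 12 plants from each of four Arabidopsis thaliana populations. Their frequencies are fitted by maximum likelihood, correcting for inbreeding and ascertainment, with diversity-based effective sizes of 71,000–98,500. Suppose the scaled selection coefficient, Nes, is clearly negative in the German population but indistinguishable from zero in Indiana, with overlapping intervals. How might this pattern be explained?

Your estimate starts as bands, becomes a frequency distribution and only then becomes Nes. Bands can comigrate or drop out, and heterozygotes look like homozygotes, but replication, heavy selfing and a shared assay make a large population-specific distortion unlikely.

The uncertain effective sizes enter at the fitting step. However, the shape of the distribution mainly determines the product Nes, so changing Ne mostly rescales s without changing its sign. Your values differ only about 1.4-fold, too little to create this pattern.

Population history matters more, because the model assumes equilibrium. North American A. thaliana was recently introduced, and a founding event discards rare insertions while lifting the survivors to higher frequencies, erasing the signature of selection. Diversity-based sizes can miss this because they largely reflect ancestral variation. Conversely, expansion could add rare insertions in Germany.

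I'd read the German result as consistent with purifying selection keeping insertions rare, and Indiana's as most plausibly reflecting founder effects and drift, combined with limited power from 12 plants. One estimate excluding zero while the other includes it doesn't establish a difference, or neutrality in Indiana. Compare shared and separate Nes values by likelihood ratio, and use neutral SNP frequencies from the same plants to check the demographic explanation.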